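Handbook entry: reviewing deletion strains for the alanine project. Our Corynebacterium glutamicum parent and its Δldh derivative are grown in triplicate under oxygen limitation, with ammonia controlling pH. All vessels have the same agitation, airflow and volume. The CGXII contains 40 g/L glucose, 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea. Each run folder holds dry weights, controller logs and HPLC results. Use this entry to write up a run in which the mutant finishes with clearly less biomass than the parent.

Weak Δldh growth can be misleading when an oxygen-limited, ammonia-controlled culture uses CGXII with the urea left out. In that setting, putting urea back may remove most of the deficit. Our recipe already supplies the standard 5 g/L, so omission cannot explain the difference. Review the run in the ordinary way.

1. Read the controller logs and inoculation records. Confirm that pH, temperature and starting density were comparable, because a vessel fault can resemble a strain effect. Judge oxygen supply from the operating settings, since a probe reading zero cannot distinguish between supply rates.

2. Compare dry biomass and glucose consumption at common times. Give the mean and spread of the three vessels, so that readers can judge the gap against normal variation.

3. Tabulate lactate, acetate, succinate and amino acids. Loss of most lactate supports the expected effect of the deletion, and the other compounds show where the carbon went.

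4. Calculate alanine titre divided by dry biomass, and put absolute titre next to it. Both are needed because a small biomass can make an unproductive culture look impressive.

5. Calculate yield as grams of alanine formed per gram of glucose consumed, and volumetric productivity as titre gained per hour. These show what the strain delivers for the substrate and vessel time spent.

6. Report the lower growth as a phenotype of the mutant under these conditions. Restricted NAD+ regeneration is a reasonable interpretation, because lactate formation normally reoxidises NADH when oxygen is scarce. Label it as an interpretation, since growth curves do not measure redox state.

7. Advance the mutant only if its production figures are competitive. Compare it with the parent in fed-batch using the existing medium, because batch rankings may change with feeding. Make the final choice on titre, yield and volumetric productivity.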